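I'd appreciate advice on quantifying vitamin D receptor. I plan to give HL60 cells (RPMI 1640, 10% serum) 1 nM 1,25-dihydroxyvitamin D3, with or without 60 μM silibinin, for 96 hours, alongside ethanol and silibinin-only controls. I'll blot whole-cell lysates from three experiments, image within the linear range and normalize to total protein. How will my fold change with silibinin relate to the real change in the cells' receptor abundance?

A blot gives a faithful ratio when the receptor is recovered equally from each sample, the signal is proportional to the amount loaded, and the denominator is stable. Your design deals with each of these. Whole-cell lysis collects both nuclear and cytoplasmic receptor, so ligand-driven movement into the nucleus will not look like a change in abundance. Imaging in the linear range preserves proportionality, and total protein avoids relying on a housekeeping protein that might shift as HL60 cells differentiate.

Four days in 60 μM silibinin does raise the thought of toxicity. To distort the measurement, though, it would have to leave a large share of the harvested protein in dead cells that had lost their receptor. In 10% serum, which binds some of the compound, I would expect mainly slower growth, and normalization takes care of lower cell numbers. As a rough illustration, even if a tenth of the protein came from dead cells with no receptor at all, a true threefold rise would read as 2.7-fold, within ordinary blot scatter. Extensive killing would also be evident in your silibinin-only cultures. If milder stress alters receptor levels in living cells, that is still a real change in abundance, and the blot will report it correctly.

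Within each experiment, divide the normalized signal for the combination by that for 1,25-dihydroxyvitamin D3 alone, and compare silibinin alone with ethanol in the same way. Then summarize the three ratios as a geometric mean with their spread. Your fold change should approximate the real change in receptor abundance per unit of cell protein, with no substantial bias in either direction and a scatter of roughly 20–30% between experiments.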